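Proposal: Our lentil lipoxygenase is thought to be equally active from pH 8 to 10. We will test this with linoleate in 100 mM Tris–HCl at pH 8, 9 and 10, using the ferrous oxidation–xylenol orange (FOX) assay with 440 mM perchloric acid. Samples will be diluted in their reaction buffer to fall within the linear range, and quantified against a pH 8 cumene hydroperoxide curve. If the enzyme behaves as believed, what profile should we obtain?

Review: Saturation of the colour response would be the usual concern, but the planned dilutions take care of it.

What remains is the assumption that a flat activity profile will give a flat signal. This holds only if the method is equally sensitive under every condition tested. Otherwise the method's own profile is multiplied into the result, and a perfectly constant process simply traces out the behaviour of the detector.

The detector here is the iron–dye reaction, which receives a different Tris solution at each point. If the enzyme's product behaves like the cumene standard, equal rates will appear in proportions of roughly 1 to 1.6 to 2. The applicants would then reject a correct hypothesis and report an optimum at pH 10 or beyond.

Those proportions are an empirical property of FOX, whose response changes with the sample's buffer and pH even when acid is in large excess. There is no established explanation, and the evidence for the exact figures is thin, so they should not be borrowed as correction factors. I ask instead for fresh standards and a blank at each of the three pH values, matching the reactions in buffer batch and concentration. Confirm that a known amount of linoleic hydroperoxide reads alike in all three after conversion. Then calculate each rate from control-subtracted absorbances and its own slope, at which point a constant activity should give a level profile.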